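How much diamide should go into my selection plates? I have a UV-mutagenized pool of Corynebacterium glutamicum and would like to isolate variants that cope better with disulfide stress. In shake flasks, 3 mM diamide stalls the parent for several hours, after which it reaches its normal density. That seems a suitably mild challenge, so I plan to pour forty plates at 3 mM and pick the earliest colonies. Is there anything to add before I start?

You could get forty blank plates and wrongly conclude that no tolerant variants exist. A flask probably recovers because its cells jointly consume the diamide, whereas diffusion keeps resupplying it around a lone cell on agar.

First plate your real inoculum on fresh agar at 0, 75, 150, 300, 450 and 600 µM. Choose a dose giving discrete colonies without satellites, going lower if only the control grows. Keep the steps close, since a twofold change can ruin selection. Starting near one tenth is guidance from heat-shocked Bacillus subtilis, so let your own plates decide.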